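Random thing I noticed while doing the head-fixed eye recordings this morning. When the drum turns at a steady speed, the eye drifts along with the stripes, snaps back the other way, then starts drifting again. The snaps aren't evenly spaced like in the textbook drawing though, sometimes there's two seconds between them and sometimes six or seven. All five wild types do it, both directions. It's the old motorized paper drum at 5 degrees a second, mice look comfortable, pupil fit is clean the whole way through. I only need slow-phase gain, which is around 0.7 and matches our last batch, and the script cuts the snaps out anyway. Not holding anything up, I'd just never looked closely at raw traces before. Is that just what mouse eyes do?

Yes, that's normal mouse optokinetic nystagmus. The snaps are resetting quick phases, and their timing depends on eye position, the size of the previous reset and alertness, with a good deal of randomness. Gaps of two to seven seconds are unremarkable with a slow drum, and textbook drawings just tidy that up.

Slow-phase gain depends on eye speed between the snaps, so their uneven spacing doesn't matter once your script removes them. A gain of 0.7 at 5 degrees a second is a healthy value, and it matches your last batch, so carry on as you are.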